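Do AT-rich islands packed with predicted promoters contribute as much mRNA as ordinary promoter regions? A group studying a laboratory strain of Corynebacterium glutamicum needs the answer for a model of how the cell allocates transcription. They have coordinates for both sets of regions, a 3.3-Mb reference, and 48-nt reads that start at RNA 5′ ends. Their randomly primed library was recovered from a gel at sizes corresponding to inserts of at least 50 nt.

A sequencer reads the insert and then whatever follows. An insert of length L below 48 therefore gives L genomic bases followed by adapter. A gel makes such molecules less common without excluding them, and they can still supply about half the reads. End-to-end alignment tolerates only a few foreign bases, so it selectively erases regions that yield short inserts.

1. Since the adapter's position reveals L, find it in the raw reads and plot its distribution.

2. Since the start site lies at the other end, trim only the 3′ side, save L, and align all reads.

3. Since remaining failures may begin correctly, test successively shorter prefixes, retiring each read at its first exact match. Errors and mispriming also end matches, so only adjoining adapter establishes a short insert.

4. Two strands of a G-base genome offer 2G positions, each matching k bases with probability about 1/4^k. Expected chance matches are thus 2G/4^k, here about 0.4 at 12 nt and 0.025 at 14 nt. Begin with a 14–16-nt minimum, tune it with shuffled reads, and list anything shorter as provisional.

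5. Since each read should count once, give each of its n equally good 5′ positions 1/n, by strand. Keep full-length reads, confirmed short inserts and other prefixes apart.

6. If recovery worked, the added alignments should approximate the adapter-bearing reads long enough to map, and should pile up at established starts.

7. Uniform coverage would put a fraction W/G of reads in regions totaling W bases. At each length, therefore, enrichment = (reads in the regions / all mapped reads of that length) / (W/G). Calculate this for islands, ordinary promoters and non-promoter controls. Repeat with unique alignments, requiring adapter for short ones.

The split by length decides the answer. If islands are enriched only among short inserts, pooling could exaggerate their mRNA output. Abortive transcription would remain just a hypothesis, because very short matches are unreliable and random priming can shorten inserts.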